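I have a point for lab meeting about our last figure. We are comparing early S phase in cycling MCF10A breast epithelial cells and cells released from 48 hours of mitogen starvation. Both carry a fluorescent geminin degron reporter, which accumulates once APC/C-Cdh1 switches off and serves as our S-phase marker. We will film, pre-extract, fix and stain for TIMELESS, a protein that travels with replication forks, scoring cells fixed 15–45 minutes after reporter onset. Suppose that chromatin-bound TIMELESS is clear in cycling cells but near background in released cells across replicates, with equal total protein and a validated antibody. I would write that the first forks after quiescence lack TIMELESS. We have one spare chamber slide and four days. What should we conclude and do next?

The proposed sentence requires that released cells have replication forks 15–45 minutes after reporter onset. No forks have been measured. The reporter shows that APC/C-Cdh1 has switched off, which closely accompanies the start of DNA synthesis in cycling cells but is a separate event.

A failed antibody or a shortage of TIMELESS would not explain the result, given the validation, the cycling signal and equal total protein. Looser binding that fails to survive pre-extraction is conceivable, but it too presupposes forks.

Could the two events separate after starvation? Quiescent cells lose origin licensing and run down many replication factors, some of which are APC/C-Cdh1 substrates, including cyclin A and the CDC7 activator DBF4. After release, Cdh1 might switch off while origin firing still awaits their accumulation. A delay of only an hour would put the whole scoring window before replication. TIMELESS would then be abundant but soluble in every replicate, exactly as supposed.

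The alternative requires forks to operate without a normal replisome component that is present in the cell. That is possible, but delayed or very sparse origin firing asks less of the biology and seems more likely. For now, the result shows only that chromatin-bound TIMELESS is low just after reporter onset in released cells.

The spare slide should test DNA synthesis directly in the cells being scored. Starvation starting today leaves time for 48 hours without mitogens, about a day of release and filming, and a final day for staining and analysis. Cycling and released wells should receive EdU for the last ten minutes before pre-extraction, with EdU and TIMELESS then detected together. Scoring should extend to several hours after reporter onset, which asynchronous entry allows from a single fixation.

If early released cells incorporate EdU comparably to cycling cells yet lack TIMELESS, the original claim gains real support, whereas faint EdU would leave it unresolved. If EdU and TIMELESS appear late together, as expected, the figure should instead report that replication lags behind APC/C-Cdh1 inactivation after quiescence. The sentence about forks stays out until that slide is read.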